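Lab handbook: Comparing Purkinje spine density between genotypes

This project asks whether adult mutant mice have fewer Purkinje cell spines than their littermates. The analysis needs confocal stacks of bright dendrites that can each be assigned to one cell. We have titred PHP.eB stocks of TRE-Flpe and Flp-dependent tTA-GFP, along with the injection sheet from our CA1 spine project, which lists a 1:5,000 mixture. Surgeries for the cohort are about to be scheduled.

1. Reset the Flpe driver:GFP amplifier genome ratio to about 1:30. Purkinje cells need far more driver than CA1 to start the labelling feedback, so the old sheet could leave you no spines to count.

2. Hold the amplifier at 60% of the volume, because overall dilution suppresses activation nonlinearly.

3. Pilot 1:10, 1:30 and 1:100 in replicate, varying only the driver, since the starting figure has limited support.

4. Inspect after three weeks, and commit the cohort to the ratio giving separable arbors just outside the crowded injection centre.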